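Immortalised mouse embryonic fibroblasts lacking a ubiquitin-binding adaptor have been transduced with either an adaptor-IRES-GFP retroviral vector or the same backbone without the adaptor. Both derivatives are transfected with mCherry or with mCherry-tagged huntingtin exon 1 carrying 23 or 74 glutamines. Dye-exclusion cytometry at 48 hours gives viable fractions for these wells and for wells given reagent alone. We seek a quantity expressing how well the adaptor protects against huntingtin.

The comparison line both lacks a quality control protein and already makes GFP. In such cells, even mCherry or Q23 may be toxic.

Write each line's viabilities as successive factors, where R is reagent-only viability, t is the tag's effect, n is the additional effect of normal huntingtin and e is that of expansion:

V(mCherry) = R × t

V(Q23) = R × t × n

V(Q74) = R × t × n × e

Thus Q74/mCherry removes t, while Q74/Q23 removes both t and n. Any protection acting through those factors disappears. Suppose, hypothetically, that n × e is 0.8 in both lines, while t rises from 0.5 to 1 on rescue. Both score 0.8 against mCherry, although overall survival doubles from 0.4 to 0.8.

Therefore divide all three viabilities by their own line's R and report them together. Switch to mCherry only if t is near one in both derivatives. Expansion-specific toxicity requires e below one.

Compare raw R values too, and since R lacks an mCherry gate, recheck with uniform gates. Evidence for this sensitisation is sparse and does not isolate GFP as its cause, so t must be measured.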